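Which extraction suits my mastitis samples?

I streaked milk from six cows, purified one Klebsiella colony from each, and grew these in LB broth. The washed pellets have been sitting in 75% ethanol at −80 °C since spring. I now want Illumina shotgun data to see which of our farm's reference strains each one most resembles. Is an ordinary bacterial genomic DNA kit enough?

Best answer: Yes, the ordinary kit is the right choice.

Extra preparation matters when you sequence milk itself and a few bacteria are outweighed by the animal's cells. Selective host lysis is then worth trying, even after storage in ethanol. Your tubes contain purified colonies grown in broth, so the cow's cells were left behind during isolation. Depletion would have nothing to remove and could only add handling and losses.

1. Thaw and mix each tube, then transfer an amount within the kit's stated cell limit. Overloading a column reduces yield and purity.
2. Centrifuge the cells and remove the ethanol completely, because carryover can hinder the lysis enzymes.
3. Follow the kit's instructions for Gram-negative bacteria, including proteinase K and RNase treatment. Take a blank through alongside.
4. Measure the DNA with a fluorescent assay and make libraries at the manufacturer's normal input.
5. Aim for about 50-fold coverage. The number of read pairs is genome size times coverage divided by bases per pair, so a 5.5 Mb genome needs a little under one million pairs at 2 × 150 bases.
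6. Trim adapters and poor-quality ends, then run Kraken2 to check identity and purity. Investigate any substantial unexpected assignment with BLAST and compare it with the blank.
7. Map each isolate to every candidate reference with identical quality filters. Divide the SNP count by the number of adequately covered bases, and select the reference with the lowest value.

Report how much of that reference was covered, along with the distance. The nearest genome in your collection may still be a distant relative, so being the best match does not by itself make it the same strain.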